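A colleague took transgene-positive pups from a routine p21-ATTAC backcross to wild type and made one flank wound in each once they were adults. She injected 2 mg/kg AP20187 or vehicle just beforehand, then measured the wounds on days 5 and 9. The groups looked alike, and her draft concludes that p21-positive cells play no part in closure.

That conclusion could mistake failed killing for dispensable cells. Backcross carriers are heterozygous, and one copy probably supplies insufficient caspase at this dose. She should intercross them, identify homozygotes by copy-number qPCR, and repeat the same dosing in those. Injection at wounding is right, since stored mRNA produces p21 from about 90 minutes, but her measurements came too late. She needs areas relative to day 0 on days 1–3 and dermal p21 protein counts at 24 hours. Outcomes across labs are inconsistent, so those counts must confirm that ablation worked.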